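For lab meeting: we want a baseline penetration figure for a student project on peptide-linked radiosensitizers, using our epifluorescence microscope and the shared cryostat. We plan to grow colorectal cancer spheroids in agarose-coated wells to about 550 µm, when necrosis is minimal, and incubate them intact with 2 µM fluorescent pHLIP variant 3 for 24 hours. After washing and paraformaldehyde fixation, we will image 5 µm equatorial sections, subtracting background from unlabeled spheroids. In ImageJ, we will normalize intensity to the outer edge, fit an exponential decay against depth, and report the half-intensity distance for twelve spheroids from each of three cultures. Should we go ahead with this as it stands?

I want a number that describes how far the peptide travels, so I need to check what sets the brightness at each depth. Sectioning at 5 µm removes most of the optical attenuation and out-of-focus light that would affect an intact spheroid. Unlabeled spheroids cover autofluorescence, and minimal necrosis limits trapping in dead cells. The agarose might take up some peptide, but that mainly changes the overall dose. Three cultures are enough for a baseline if I treat them as the replicates.

The peptide itself is more troublesome. pHLIP inserts into membranes when its acidic residues become protonated, and washing preferentially removes what has not inserted. What I image is therefore peptide that both arrived and was retained. A 550 µm spheroid can have a substantially acidic interior without being necrotic, while its rim sits close to the pH of the medium. Supply should fall with depth just as retention rises.

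After 24 hours, that could give a flat profile, a peak below the surface, or a centre brighter than the edge. Normalizing to the rim makes my reference the region where insertion is least favoured. There may be no half-intensity point at all, and even a tidy decay would mix transport with the pH gradient. More spheroids would only make that ambiguous number more precise. Fixation cannot help, since the selection has already happened by then.

Could I flatten the gradient with acidic medium? That would increase binding at the rim and so change penetration itself. A non-inserting variant would largely wash out. Neither gives me a simple correction.

The risk of reporting acid-dependent retention as penetration is too high to keep the analysis as written. I will keep the spheroids and imaging, drop the exponential fit and half-intensity distance, and report the full background-subtracted radial profile with a core-to-rim ratio, described as pHLIP retention at 24 hours.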